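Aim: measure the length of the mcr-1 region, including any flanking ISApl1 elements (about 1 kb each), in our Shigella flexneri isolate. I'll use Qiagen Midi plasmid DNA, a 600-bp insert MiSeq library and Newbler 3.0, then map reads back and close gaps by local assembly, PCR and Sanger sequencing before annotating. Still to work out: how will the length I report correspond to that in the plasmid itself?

Let's follow the plasmid from the flask to the sequence. While the culture grows, it is being copied, and any intact ISApl1 can move or recombine with a second copy. Could we lose the region before we measure it? To change our consensus, a rearranged plasmid would have to take over much of the culture. These events are normally rare per generation, so that is unlikely in an overnight growth from stock. Once we lyse the cells, the enzymes stop acting, and nicking or shearing leaves the underlying sequence unchanged.

Next our molecule is broken into pieces of about 600 bp. A piece from the middle of a 1-kb ISApl1 carries no record of which copy it came from, and no read pair spans a whole element. If there are two copies, Newbler will probably collapse them into one contig and break the assembly at its ends. Accepting that draft could cost us about 1 kb or give us the wrong orientation.

But we go back to the plasmid DNA for PCR and Sanger sequencing, and there each copy is still attached to its own neighbours. A product running from unique backbone, across the element and into the mcr-1 cassette fixes its presence, orientation and length. Those products need only be about 1.5 to 2 kb, which we can readily amplify and sequence. We just need to anchor the primers outside the repeat on each side. Read depth gives us a supporting check on copy number.

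So the finished length should match that in the plasmid, essentially to the base once the junctions are sequenced. For the usual mcr-1 and pap2 cassette, we expect roughly 2.6 kb with no ISApl1, 3.7 kb with one, or 4.7 kb with two. We should report the gap-closed sequence and state which endpoints we used.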